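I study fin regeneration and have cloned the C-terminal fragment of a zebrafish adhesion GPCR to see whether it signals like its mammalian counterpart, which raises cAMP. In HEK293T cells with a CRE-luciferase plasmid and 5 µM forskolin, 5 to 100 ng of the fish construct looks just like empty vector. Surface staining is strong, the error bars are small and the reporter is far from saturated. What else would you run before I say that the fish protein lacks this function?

I would first find out whether Gi is hiding a Gs signal. A fragment that activates both can look silent across a whole titration, however precise the measurements, because the two effects grow together. So far you have shown no net change in one condition.

Begin by mapping the forskolin response of every line you will use. Then repeat your titration with no forskolin, a submaximal dose and a high dose. Try 5 and 50 µM for the latter two. Express each result as fragment luminescence over vector luminescence from the same line, DNA total and treatment. A resting cyclase makes stimulation easier to see, and a heavily driven one makes inhibition easier, so a change of direction hints at both.

The most informative step is to take away each pathway in turn. At submaximal forskolin, treat fragment and vector wells with pertussis toxin. If the ratio moves up, Gi/o was probably restraining it, and if it climbs past one with increasing DNA, you have evidence for Gs. Remember that Gz is resistant.

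Separately, run Gαs/olf knockout cells beside parental cells. Stimulation that vanishes argues for Gs, and inhibition that appears argues for Gi. Be prepared for a much smaller forskolin window, which you can restore with a C-terminally truncated Gαs that assists cyclase without coupling to receptors. Carry established constitutive Gs and Gi receptors through both experiments.

Finally, look upstream of transcription with a G-protein dissociation BRET sensor, where a falling acceptor/donor ratio means activation. Also delete the first three tethered-agonist residues and ask whether activity disappears at similar surface expression, including with Gi blocked.

Forskolin-dependent reversal has only limited evidence behind it and may be subtle, so rely on agreement among these tests. If only the controls respond, report no detectable constitutive Gs or Gi activity in these cells. That would not settle signaling in the fin, through other G proteins or with a ligand.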